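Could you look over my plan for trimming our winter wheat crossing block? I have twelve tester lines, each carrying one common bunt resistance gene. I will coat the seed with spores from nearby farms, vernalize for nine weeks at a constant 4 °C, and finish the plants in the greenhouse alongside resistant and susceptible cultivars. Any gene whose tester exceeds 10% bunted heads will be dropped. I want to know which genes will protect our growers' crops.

Add an autumn field sowing of the testers and susceptible cultivar, using the same spore batch and similar plant numbers, and compare pass or fail for each line. After long cold and greenhouse growth, several bunt genes exceed 10% although they pass outdoors, even with both controls behaving properly. Whether the regime weakens those genes or perhaps reveals rare races, dropping them would discard resistance that works in the field against your spores. Where a gene fails only indoors, I would provisionally keep it, paired with other effective genes, and sow it for a second field season.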